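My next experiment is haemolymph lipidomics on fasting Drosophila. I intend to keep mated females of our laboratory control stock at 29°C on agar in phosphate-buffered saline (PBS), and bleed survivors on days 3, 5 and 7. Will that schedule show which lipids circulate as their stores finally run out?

Replace the PBS medium with 2% agar containing only the published holidic diet's ions, trace metals and acetic acid buffer (10 kcal per litre of medium). In one genotype, females at 29°C last up to about ten days on this and die earlier on PBS, so your late bleeds are at risk. Splitting a batch between both media will check your stock.

On neither medium does dying prove that stores are empty, so assay whole-body triglyceride and glycogen near death. Add a fed baseline and plan your three bleeds on mineral agar.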